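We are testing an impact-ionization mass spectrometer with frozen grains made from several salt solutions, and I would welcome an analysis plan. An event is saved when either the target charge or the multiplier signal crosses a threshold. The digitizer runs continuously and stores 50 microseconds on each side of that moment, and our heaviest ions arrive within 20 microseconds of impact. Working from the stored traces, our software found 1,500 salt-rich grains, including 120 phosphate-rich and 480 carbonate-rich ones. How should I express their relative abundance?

You can pool all the events and use ordinary proportions.

Having two triggers causes trouble when one of them removes a feature that only some subtypes need for classification. On Cassini's dust analyzer, a trace started by sodium's arrival omits the sodium line. Phosphate-rich grains then apparently fail to be called salt-rich, although clusters rescue the chloride- and carbonate-rich grains. Comparisons on that instrument belong within the impact-triggered events.

Your digitizer, however, keeps 50 microseconds from before the threshold crossing, which is longer than any of your ions takes to fly. Even when sodium sets off the multiplier trigger, the saved trace reaches back past the impact. Your software sees the whole spectrum either way, so discarding multiplier-triggered events would only cost precision.

Take N = 1,500 and calculate each share as p = k/N, where k is the subtype count, with standard error √[p(1−p)/N]. That gives 8.0 ± 0.7% for phosphate and 32.0 ± 1.2% for carbonate. Quote the carbonate-to-phosphate ratio directly as 480/120, or four to one.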